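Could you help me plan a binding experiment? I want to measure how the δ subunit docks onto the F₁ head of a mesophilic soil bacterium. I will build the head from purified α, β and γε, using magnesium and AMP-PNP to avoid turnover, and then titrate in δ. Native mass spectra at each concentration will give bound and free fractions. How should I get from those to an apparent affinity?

The usual approach treats AMP-PNP as ATP without turnover and assumes that the heads are complete. You could end up measuring binding to a partial ring. Reconstituted Acetobacterium woodii F₁ shows nothing larger than α₂β₂γε in native spectra with AMP-PNP, yet shows α₃β₃γε with ATP, ADP or ATPγS. The reason is unknown. Results are mixed across labs and the effect isn't established for your species, so begin by checking your heads.

1. Assemble separate batches with ADP, ATPγS and AMP-PNP, alongside wild type with ATP and a nucleotide-free control. Start from α, β and γε at 3:3:1, with 2 mM nucleotide and 2 mM MgCl₂, for an hour at 4 °C.

2. Measure them at the same gentle settings, keeping each batch's nucleotide and magnesium present. Diluting these improves peak shape at the expense of stability, and even moderate desorption can remove ε.

3. Calculate masses for γε plus one, two and three αβ pairs, accounting for tags, charge states and ε loss. Identify each batch's largest complex before adding δ. Dimers are no evidence of a finished head.

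4. If the ATP batch lacks rings, repair the preparation or settings. If another batch lacks them, try size exclusion in its own nucleotide and magnesium before calling assembly blocked. The column must preserve the ATP rings and separate them from two-pair complexes.

5. If your interpretation requires functional heads, compare their activity with cell-assembled enzyme. Reconstituted A. woodii preparations are roughly a hundredfold less active, without correcting for incomplete assembly.

6. Calculate bound fractions from complete heads with and without δ, keeping partial assemblies separate and remembering that they might also take up δ.

Run the titration in ADP or ATPγS, whichever gives verified three-pair heads, and report the apparent affinity for that nucleotide.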